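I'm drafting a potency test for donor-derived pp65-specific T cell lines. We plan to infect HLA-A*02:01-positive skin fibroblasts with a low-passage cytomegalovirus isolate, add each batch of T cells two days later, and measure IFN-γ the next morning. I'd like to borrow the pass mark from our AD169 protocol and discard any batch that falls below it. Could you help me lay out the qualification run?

Don't borrow that pass mark, because it could reject good batches. In MRC-5 fibroblasts, HLA-A*02:01-restricted pp65 clones that recognize AD169 can give only background IFN-γ when added 48 hours after infection with clinical-like TB40-BAC4. Whether your isolate and lines behave that way is unsettled. Labs also get different results, and engineered T cells present from infection onward do respond to TB40.

Start with one plate and a batch you trust.

1. From the same skin fibroblasts, prepare uninfected, pp65 peptide-loaded, AD169-infected and isolate-infected wells.
2. Holding the virus dose constant, add T cells at infection in one arm and at 48 hours in the other.
3. Measure IFN-γ in undiluted supernatant after 24 and 48 hours of co-culture in each arm.

If peptide and AD169 work but the isolate gives nothing, try longer continuous co-culture first, and then a different dose as a separate change. Set a fresh pass mark under conditions where the isolate itself drives your trusted batch clearly above the uninfected wells.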